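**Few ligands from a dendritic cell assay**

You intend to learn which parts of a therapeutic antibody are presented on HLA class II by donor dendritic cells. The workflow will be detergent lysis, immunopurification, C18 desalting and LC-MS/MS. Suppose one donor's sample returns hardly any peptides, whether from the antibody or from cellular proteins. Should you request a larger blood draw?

Blaming cell numbers would overlook the detergents and polymers that C18 carries over, which suppress peptide signal. Hydrophilic interaction cleanup on polyhydroxyethyl aspartamide (PHEA) removes them. It roughly triples identifications in heavily contaminated cell-line class I samples, and is a reasonable first choice for class II, where the gain is unmeasured.

Before requesting blood, load the dried leftover eluate onto PHEA in 90% acetonitrile with 20 mM ammonium formate, wash, and elute with 50% acetonitrile containing 0.2% acetic acid. Rerun it, and repeat on a fresh tip if detergent peaks or 44 Da ladders still overlap the peptides.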